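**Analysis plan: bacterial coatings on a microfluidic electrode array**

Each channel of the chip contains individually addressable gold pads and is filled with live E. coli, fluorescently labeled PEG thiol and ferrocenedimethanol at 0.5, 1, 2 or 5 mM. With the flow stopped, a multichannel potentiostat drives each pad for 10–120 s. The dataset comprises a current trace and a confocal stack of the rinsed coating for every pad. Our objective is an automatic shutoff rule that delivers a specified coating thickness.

With live cells present, equal charge does not mean equal gel. Cells probably recycle oxidized mediator, so a slow oxidant supply sustains current with little crosslinking, and a pooled charge calibration would mislead. We will therefore plot thickness and cell count against Q = ∫I dt separately by concentration, rejecting concentrations where thickness stays near zero as charge rises. The shutoff rule will be fitted at one concentration safely above that range, provisionally 5 mM. The approximate 2 mM threshold comes from one formulation on ITO, so we will locate it afresh on gold.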